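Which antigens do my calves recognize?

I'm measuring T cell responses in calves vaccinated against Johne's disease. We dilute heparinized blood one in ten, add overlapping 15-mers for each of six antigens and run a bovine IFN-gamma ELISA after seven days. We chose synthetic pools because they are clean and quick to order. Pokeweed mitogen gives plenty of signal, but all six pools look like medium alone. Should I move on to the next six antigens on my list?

**Best answer:** Keep these six, and order them as recombinant proteins. A seven-day response needs continued stimulation as cells multiply, and proteases in blood probably chew up 15-mers too soon. Pokeweed works regardless of whether your peptides survive.

Mix 100 µL of protein at 10 µg/mL with 100 µL of blood diluted 1:5 in RPMI with glutamine. Pilot that small volume, incubate for seven days at 37°C in 5% CO₂, and subtract each calf's background. Keep your current controls, and add a known protein antigen and an irrelevant protein made the same way.

Ask for low endotoxin. At 5 µg/mL, staying below about 0.1 EU/mL requires less than 20 EU/mg. Use unexposed calves to set your cutoff.

If protein is unavailable, use the pools overnight, though that favors circulating effector cells. Adding more peptide is an untested fix.

The evidence is thin, comes from human blood and differs between labs. Check it first with a known antigen in both forms, overnight and at seven days, in vaccinated and unexposed calves. Peptides that respond only overnight point to a format problem.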